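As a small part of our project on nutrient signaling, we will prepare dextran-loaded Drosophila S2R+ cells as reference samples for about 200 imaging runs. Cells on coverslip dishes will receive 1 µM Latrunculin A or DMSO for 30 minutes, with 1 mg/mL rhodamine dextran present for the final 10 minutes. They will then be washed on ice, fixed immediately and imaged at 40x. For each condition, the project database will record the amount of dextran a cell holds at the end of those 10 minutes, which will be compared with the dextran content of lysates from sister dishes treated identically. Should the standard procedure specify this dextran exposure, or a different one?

The quantity to be recorded is the dextran held at ten minutes, and the lysates measure that same quantity. Some internalized fluid may be recycled within this period, which would matter for an initial uptake rate, but recycling is properly part of an endpoint content. A shorter pulse would therefore sacrifice signal and change the quantity without correcting anything.

The dextran could have effects beyond marking fluid. At 1 mg/mL, however, it adds negligible osmolarity, and although it is a glucose polymer, ten minutes allows little delivery to lysosomes or digestion that could feed nutrient signaling. Rhodamine is largely insensitive to endosomal pH, so acidification should not separate the imaging and lysate values. Surface binding should be small after washing and is shared by the sister dishes.

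Latrunculin A has twenty minutes to act before the tracer arrives and remains present during loading, while the vehicle control accounts for DMSO. The drug will change cell shape, but fluorescence integrated over the whole cell tolerates that reasonably well. Washing on ice arrests trafficking, so reversal of the drug during the wash has little opportunity to alter the content.

Fixation is the one manipulation that the imaged cells do not share with the lysates. Aldehydes anchor molecules through amines, which plain dextran lacks, and fixed membranes can become leaky. Unanchored tracer could then escape, leaving images that underreport what the living cells held. The stated reagent may already be a fixable form, but its name does not guarantee this, and purchases over 200 runs could differ. This concerns the product specification rather than the concentration or timing.

The procedure should specify the exposure as proposed, 1 mg/mL for the final 10 minutes, which is very likely to suit this endpoint. To limit the risk of tracer loss, it should name one lysine-fixable rhodamine dextran, used with aldehyde fixation.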